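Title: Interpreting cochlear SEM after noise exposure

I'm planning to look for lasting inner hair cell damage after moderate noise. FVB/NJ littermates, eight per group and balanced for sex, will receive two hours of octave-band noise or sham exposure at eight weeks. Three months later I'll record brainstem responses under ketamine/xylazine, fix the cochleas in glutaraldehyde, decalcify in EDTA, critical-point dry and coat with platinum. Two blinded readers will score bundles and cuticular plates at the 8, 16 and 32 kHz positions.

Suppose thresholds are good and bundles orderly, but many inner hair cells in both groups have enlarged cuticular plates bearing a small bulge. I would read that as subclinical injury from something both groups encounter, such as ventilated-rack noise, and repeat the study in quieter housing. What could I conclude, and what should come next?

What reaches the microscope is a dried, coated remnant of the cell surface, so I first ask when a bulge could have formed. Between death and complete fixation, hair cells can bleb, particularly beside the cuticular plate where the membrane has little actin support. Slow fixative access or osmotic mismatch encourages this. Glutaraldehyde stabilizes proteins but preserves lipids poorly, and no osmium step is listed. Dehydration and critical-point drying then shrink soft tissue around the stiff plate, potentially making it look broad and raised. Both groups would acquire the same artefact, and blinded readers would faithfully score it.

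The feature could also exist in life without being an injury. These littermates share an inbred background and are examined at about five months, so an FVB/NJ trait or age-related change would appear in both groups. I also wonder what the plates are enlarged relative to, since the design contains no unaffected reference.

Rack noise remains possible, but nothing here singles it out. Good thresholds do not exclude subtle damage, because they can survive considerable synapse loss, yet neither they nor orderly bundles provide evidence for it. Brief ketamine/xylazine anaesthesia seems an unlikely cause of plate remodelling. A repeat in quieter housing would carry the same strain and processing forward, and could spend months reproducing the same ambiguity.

The repeat would also carry forward their age, so is this simply how FVB/NJ cells look at five months? Reasoning only makes that possible. What has been found experimentally in the strain is that normal inner hair cell plates can enlarge and develop a small knob by about four months while hearing stays good, although the evidence is thin and the cause unknown. The enlargement also shows in sectioned tissue that has never been dried, so drying is an unlikely explanation. Your plates are probably normal for their age, and do not justify quieter housing.

Surface images cannot reliably separate this from pathological swelling, so the smallest useful check is to look inside. Keep one ear from about three mice per group for radial sections and transmission electron microscopy. A continuous, uniformly dense plate, even one overhanging its neighbour, indicates the normal change. Broken or displaced plates only in exposed ears would suggest noise damage. Only such defects in the shams too would give you reason to seek a shared injury.

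I would keep the housing, add those sections, and score damage against the age-matched shams at each cochlear position.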